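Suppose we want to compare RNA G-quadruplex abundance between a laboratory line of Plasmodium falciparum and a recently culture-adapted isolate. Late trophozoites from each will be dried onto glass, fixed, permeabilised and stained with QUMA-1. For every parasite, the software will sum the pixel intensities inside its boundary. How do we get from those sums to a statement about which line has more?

A pixel sum pools RNA-dependent fluorescence, DNA-dependent fluorescence and background. It tracks RNA only if the other contributions are small. In fixed 3D7 parasites they are not, since much of the signal is DNase-sensitive and looks nuclear. DNA quadruplexes or binding to ordinary DNA might explain this, but the cause is unknown. The evidence is limited and qualitative, so there is no correction factor, and each of our lines needs checking.

One sum cannot separate several sources, so we must remove them in turn. RNA signal should vanish with RNase and persist with DNase. Judging either outcome requires an undigested reference. Hence each line needs three parallel slides, incubated with RNase, DNase or buffer for 1 h at 37°C, then washed and stained.

Differences reflect digestion only if stages and imaging settings match. Persistence means something only if DNase worked, which DAPI confirms. Finally, digestion tests composition without proving folding. We therefore compare the lines on RNase-sensitive, DNase-resistant fluorescence alone, as candidate RNA quadruplex signal.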